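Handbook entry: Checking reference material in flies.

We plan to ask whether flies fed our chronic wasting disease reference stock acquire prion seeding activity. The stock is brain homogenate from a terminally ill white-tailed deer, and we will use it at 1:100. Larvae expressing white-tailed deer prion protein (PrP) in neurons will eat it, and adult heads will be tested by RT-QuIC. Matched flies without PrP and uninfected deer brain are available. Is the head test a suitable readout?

An RT-QuIC signal arises when prion seeds in a sample make recombinant PrP aggregate, which raises the fluorescence of a dye. A fly head therefore reads positive only if it holds enough seeds that work in that reaction.

This becomes a problem when deer-PrP flies eat blood from infected deer. They lose climbing ability and die sooner while their heads stay negative, so blood must be read by climbing and survival. Extremely dilute brain can also harm them without seeding. Our stock, however, is terminal-stage deer brain at 1:100. Fly-head RT-QuIC detects such brain down to roughly a ten-billion-fold dilution, so the usual procedure applies.

1. Set up PrP flies with the stock, with uninfected brain and with buffer. The last two show the background against which a signal is judged.
2. Give the stock to matched non-PrP flies too. They show whether any signal comes merely from leftover food.
3. Add 250 microlitres of each 1:100 homogenate in buffered saline, or of buffer alone, to food containing third-instar larvae. Equal volumes and stages keep exposures comparable.
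4. Move emerging adults to clean food at 25 °C. This ends the exposure and lets all groups age under the same conditions.
5. Collect heads at 40 days and homogenise each group with separate tools. The wait allows seeds to accumulate, and separate tools prevent carryover.
6. Run replicate RT-QuIC wells with the usual positive and negative plate controls. These show that the reaction works and is not firing spontaneously.
7. Apply the laboratory's normal fluorescence threshold. If stock-fed PrP flies are positive and the control flies are negative, record that the stock produces seeding activity in flies.

Use the head result as the readout, and schedule the run without adding climbing or survival measurements.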